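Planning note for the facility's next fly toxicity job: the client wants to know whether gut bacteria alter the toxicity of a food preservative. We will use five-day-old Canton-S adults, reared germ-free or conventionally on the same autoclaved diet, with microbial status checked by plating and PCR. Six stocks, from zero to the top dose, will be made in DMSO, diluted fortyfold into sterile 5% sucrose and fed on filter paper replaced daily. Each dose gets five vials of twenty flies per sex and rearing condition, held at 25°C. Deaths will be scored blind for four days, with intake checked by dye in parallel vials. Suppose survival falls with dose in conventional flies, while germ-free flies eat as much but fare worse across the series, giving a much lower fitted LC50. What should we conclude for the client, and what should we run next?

Before crediting the bacteria with that LC50 shift, I need to know what "worse across the series" means at zero dose. A fortyfold dilution leaves 2.5% DMSO in every vial, which is enough to risk harming adults over four days of continuous feeding. The solvent is matched between groups, but their tolerance of it may not be. If germ-free flies cope less well with DMSO, or with living on sucrose alone, a fit that ignores background deaths would assign that weakness to the preservative.

The other explanations worry me less. Equal dye intake argues against germ-free flies swallowing a larger dose, the shared autoclaved diet removes a difference in food preparation, and plating with PCR covers contamination. Blind scoring makes biased counts unlikely.

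If germ-free flies already die more at zero dose, and the gap closes once each group has its own fitted baseline, I have no evidence of altered preservative toxicity. If both baselines are healthy and the gap grows with dose, a real interaction is more plausible, although sublethal solvent stress could still be sensitizing the germ-free gut. I can't tell how large that effect would be, because no vial lacks DMSO.

I would tell the client that germ-free flies survive this preservative and solvent mixture less well, and that bacterial protection against the preservative itself is not yet established. Next I'll repeat the series with DMSO at 0.3% or less, or none if the compound dissolves in sucrose solution, alongside sucrose-only and 2.5% DMSO controls for each sex and rearing condition. I'll attribute the shift to the preservative only if it persists against each group's own baseline.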